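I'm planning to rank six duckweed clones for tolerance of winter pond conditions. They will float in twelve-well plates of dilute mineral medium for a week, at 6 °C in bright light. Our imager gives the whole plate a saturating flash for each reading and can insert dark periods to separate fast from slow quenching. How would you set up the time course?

Your ranking will be read as a property of the clones, yet every clone will have been handled by the same active probe. Equal exposure doesn't guarantee a fair comparison, because a probe can change the workings of one strain more than another. In yeast, a tagged fragment used to follow protein aggregates can wipe out a true size difference between strains, even though both carry a tracer.

Your tracer is the flash. If it burdens chilled photosystems, efficiencies will read low, and you might discard a hardy clone that merely copes badly with flashing.

I can't say that duckweed responds this way. The warning comes from sparse observations in Arabidopsis, where measuring more often than hourly in cold, bright light can substantially inhibit plants, although the extra photons are few. Take 60 minutes as your starting interval. Follow each reading with just two minutes of darkness and a second flash, because prolonged darkness may be another stress.

Then test that schedule for the full week against duplicate plates, equally cold and bright but away from the daytime flashes. Compare predawn Fv/Fm every day and operating efficiency once at the close. If any clone does worse on the hourly plates, increase the interval for all six.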